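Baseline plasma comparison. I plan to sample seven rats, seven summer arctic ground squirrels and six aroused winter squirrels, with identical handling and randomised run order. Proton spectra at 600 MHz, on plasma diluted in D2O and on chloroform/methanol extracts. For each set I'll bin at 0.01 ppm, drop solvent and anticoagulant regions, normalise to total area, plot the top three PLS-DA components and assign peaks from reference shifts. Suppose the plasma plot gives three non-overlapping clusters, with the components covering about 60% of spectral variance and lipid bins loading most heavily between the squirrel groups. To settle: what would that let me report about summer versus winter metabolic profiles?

PLS-DA is given the group labels and searches for the combinations of bins that best separate them. With several hundred bins and only 20 animals, it can usually produce tidy clusters even from shuffled labels. Identical handling and randomised run order do not prevent that.

The 60% describes how much spectral variance the components capture, and does not measure how well they predict season. Much of it could be the difference between rats and squirrels. The lipid loadings come from the same fit, so they are not independent support. Seasonal lipid changes are plausible in a hibernator, but lipid signals are large and vary between individuals, so they could also dominate a chance separation. Total-area normalisation then spreads any lipid change across the other bins.

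I need to model the 13 squirrels alone, cross-validate by leaving out whole animals, and compare Q² or classification error with about 1,000 label permutations, repeating scaling and component selection within each fit. I should also see whether unsupervised PCA separates the seasons, and test integrated lipid signals with effect sizes and multiplicity correction, checking the direction against the extracts. None of this needs more animals.

On the plot alone, I cannot report that summer and winter profiles differ. Lipids remain a candidate difference, reportable as a change in relative composition if those tests support it.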